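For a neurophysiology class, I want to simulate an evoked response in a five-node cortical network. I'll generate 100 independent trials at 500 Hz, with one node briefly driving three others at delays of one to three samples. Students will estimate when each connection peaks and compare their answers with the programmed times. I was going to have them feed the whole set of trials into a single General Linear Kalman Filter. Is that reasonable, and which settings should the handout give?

Yes, that is the right choice here. The case that calls for caution is evoked rat EEG at 1000–2000 Hz, where fitting all trials together with ordinary constants hides the driver's lead over the next site. You are generating a small network at 500 Hz, with independent trials and delays of only a few samples. In that setting, a joint fit times peaks accurately.

The handout should give these steps.

1. Set the model order to three, which covers the longest programmed delay of 6 ms. Avoid padding it, because surplus lags add false connections in simulated joint fits.
2. Enter 0.02 for both adaptation constants.
3. Fit all 100 trials in one run.
4. Calculate squared partial directed coherence at every time point, and average it over the frequency band of the simulated interaction.
5. Find each connection's maximum, and subtract the programmed peak time from the estimated one.

Running a filter for every trial would make adaptation slower and blur the very timing that your students are measuring. Keep the single joint fit as you planned.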